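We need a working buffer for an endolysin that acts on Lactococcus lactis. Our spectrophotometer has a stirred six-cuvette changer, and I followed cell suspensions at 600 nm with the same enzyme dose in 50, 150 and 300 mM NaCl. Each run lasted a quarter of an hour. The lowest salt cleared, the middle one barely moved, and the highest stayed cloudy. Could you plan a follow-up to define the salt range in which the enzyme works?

Book the instrument for a whole afternoon. An unfavorable buffer can postpone lysis, sometimes beyond an hour, without preventing a steep drop later. A quarter-hour run confuses that postponement with complete inhibition.

1. Fill the changer with three pairs of cuvettes, giving each salt level one with enzyme and one without. Cells lose turbidity unaided, so each buffer needs its own control.
2. Start at an optical density near 0.6, keep dose and stirring constant, and log every minute for three hours or more. Extend any unfinished trace, since its fit would be unreliable.
3. Adjust each trace for its control's drift, then fit y = bottom + (top − bottom)/[1 + exp((t − t0)/τ)], with midpoint t0 and width τ.
4. Plot the lag, t0 − 2τ, against salt. Make a separate plot of the peak rate, (top − bottom)/(4τ). Where clearing begins immediately, leave the lag unresolved and take the steepest slope.
5. Check any difference in final turbidity against the raw readings, because correction can create one.

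Your enzyme may have no long delay, but establish that at 300 mM before shortening anything.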